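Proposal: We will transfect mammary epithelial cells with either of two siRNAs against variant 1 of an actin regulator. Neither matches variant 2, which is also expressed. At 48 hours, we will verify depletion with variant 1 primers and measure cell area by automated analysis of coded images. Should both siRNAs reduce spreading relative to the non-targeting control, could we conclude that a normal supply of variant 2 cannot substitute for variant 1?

Review: Observer bias is the standard objection to a morphology assay, and automated scoring of coded images answers it.

My concern is that the conclusion describes the state of something that is neither targeted nor measured. Where several products come from one gene, depleting one often alters the rest. Regulatory compensation is one possible explanation and indirect action of the treatment another, and the absence of a sequence match excludes neither.

The vulnerable words are "a normal supply". If variant 2 declines, the cells might spread poorly because the combined supply is too low, even though the variants are interchangeable. If it increases, its excess might itself restrict spreading. The proposed result would show that these siRNAs reduce spreading, but would not establish a unique function for variant 1.

The authors should anticipate a skewed ratio, with variant 2 reproducibly raised by some siRNAs and lowered by others, typically less than variant 1 changes. Two siRNAs could easily push it the same way. I recommend four, tested individually in three independent transfections, with qPCR for both variants and a common region in every case. An independent control transfection will indicate which shifts exceed noise. They should also include variant 2 knockdown and a pool against both, then compare area with each variant's level and the ratio. The claim would be persuasive if spreading fails even where variant 2 is measured at or above control, and if depleting variant 2 gives a different outcome.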